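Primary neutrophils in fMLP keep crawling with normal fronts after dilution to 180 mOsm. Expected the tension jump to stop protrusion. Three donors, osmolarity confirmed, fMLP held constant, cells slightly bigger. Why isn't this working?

Most likely 180 mOsm is too mild to give you a lasting tension jump. Tension doesn't rise in proportion to dilution, and stimulated neutrophil-like HL-60 cells can keep their tension and polarity at half normal osmolarity, needing nearer 70 mOsm before tension rises and fronts collapse. This doesn't hold in every setting, and milder shocks sometimes work, so titrate on your primary cells.

Neutrophils have a large reserve of wrinkled membrane, and a 20% volume increase needs only about 13% more surface even for a sphere. They also swell naturally in response to fMLP, so slightly bigger cells that keep crawling are quite plausible at 180 mOsm, and three donors agreeing suggests it's real.

The next possibility is that you're missing a short pause. Volume regulation begins within minutes and fronts can recover quickly, particularly if the exchange is gradual. Less likely, the fronts look normal but have slowed or switched to bleb-driven movement, which is favoured under confinement.

One experiment should separate these. Image the same cells every 2 seconds, from a minute before to 5 minutes after an exchange completed within about 10 seconds. Try 180, 140, 100 and 70 mOsm on fresh cells, with an isotonic swap as the control, keeping fMLP, calcium and temperature constant. Reaching 70 from 280 takes three volumes of water. A little fluorescent dextran in the new medium shows exactly when it arrives, which matters under agarose, where exchange is slow. Measure edge speed from kymographs, since a partial slowdown is easy to miss by eye.

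If only the stronger dilutions stop the fronts, the cells were probably buffering the milder ones, so use the mildest dose that works. If 180 gives a brief stall, make your measurements in that window. Sudden, smooth bulges suggest blebs, which you can check by fixing at 30 to 60 seconds and staining with phalloidin. For any arrest, confirm that cells exclude propidium iodide and resume crawling in isotonic medium.

Measure tether forces on the same cells before and after dilution, especially if nothing stops them short of damage, because size alone doesn't show that tension rose. Micropipette aspiration of the cell body is a good fallback and a check on the side effects of severe dilution, as it raises tension without diluting the cytoplasm.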